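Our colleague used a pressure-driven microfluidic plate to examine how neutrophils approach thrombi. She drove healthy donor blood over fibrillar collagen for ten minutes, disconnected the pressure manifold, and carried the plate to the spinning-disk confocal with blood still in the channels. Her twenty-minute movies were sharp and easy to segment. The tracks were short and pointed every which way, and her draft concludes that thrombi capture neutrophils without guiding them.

The conclusion does not follow, because disconnecting the manifold stopped the flow. Healthy neutrophils slow down and lose their upstream bias in standing blood, much as they do after a rinse. The likely reason is that guidance depends on continued platelet delivery and on flow drawing attractants into downstream plumes. Those plumes have been modeled but not directly measured.

She should repeat the experiment with the pressure controller at the confocal. The hirudinated blood should be labeled beforehand and used within three hours. She should choose the pressure that gives 100 s⁻¹ with whole blood and fill the inlet well for thirty minutes plus dead volume. After ten minutes of thrombus formation, she should acquire for twenty under unchanged flow.

The thrombi will enlarge, so their outlines must be updated through the movie. For crawling cells, she should measure step angles to the flow and compare distances to thrombus edges with those of matched random tracks. A separate stopped channel from the same donor will show how much the interruption matters on this instrument.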